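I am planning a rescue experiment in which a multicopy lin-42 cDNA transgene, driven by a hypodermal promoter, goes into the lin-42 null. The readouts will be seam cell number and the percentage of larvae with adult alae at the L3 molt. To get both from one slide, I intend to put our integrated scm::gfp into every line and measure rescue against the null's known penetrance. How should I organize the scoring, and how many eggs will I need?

Best answer: Measure alae in the null with and without your marker before you build any rescue lines. On its own, scm::gfp can turn an essentially fully penetrant lin-42 null into one that hardly ever makes early alae, so an inactive construct could seem to rescue beautifully. The usual checks will pass, since marked mutants keep 16 seam cells per side and marked wild types have no early alae to lose.

1. Get a baseline from unmarked nulls using DIC, which needs no fluorescence. Keep separate tallies for absent, partial and complete alae.

2. Raise all strains alike, letting eggs hatch on uncrowded, seeded plates, as starvation weakens the phenotype too. Follow some individuals through their molts to verify that vulval invagination identifies the L3 molt. Expect roughly three quarters to arrest young.

3. Score marked and unmarked nulls in the same sessions. Make elt-5::his-24::mCherry your first candidate, as it seems to leave penetrance intact. Expect mlt-10::gfp to cut it to around a quarter. All three reporters are hypodermal, so expression pattern cannot guide your choice.

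4. Run Fisher's exact test on the fraction with any alae and again on the fraction with complete alae. About 20 scored animals per genotype will expose a collapse, which means plating more than 80 eggs. Estimating a fraction near one half to within ten percentage points takes about 100 animals, or more than 400 eggs.

5. If the marker moves either fraction, swap it out, or use marked animals for cell counts and unmarked ones for alae.

6. Verify any rescue with the reporter absent. If rescue is weak, include a promoter-only array, because extra promoter copies might soak up a factor needed for alae synthesis.

That mechanism is untested, and the evidence extends to just one allele and one phenotype. Other mutants and single-copy reporters need their own comparisons.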